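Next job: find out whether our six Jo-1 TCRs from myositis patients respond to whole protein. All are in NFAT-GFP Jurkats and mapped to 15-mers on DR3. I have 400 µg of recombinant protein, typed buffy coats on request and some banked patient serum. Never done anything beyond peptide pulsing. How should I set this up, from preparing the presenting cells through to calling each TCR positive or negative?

I'd feed the protein to immature monocyte-derived dendritic cells from two or three DRB1*03:01 donors, with peptide controls alongside.

1. Isolate CD14 monocytes and culture at 1 million/mL for five days in GM-CSF and IL-4, about 50 ng/mL each, feeding on day 3. Include a DR3-negative donor and freeze spare monocytes.
2. Aliquot the protein and check endotoxin, aiming below 0.1 EU/µg, since early maturation reduces uptake.
3. Plate 20,000 DCs per round-bottom well in 100 µL with protein at 1, 3, 10 and 30 µg/mL. Duplicates for six TCRs use about 53 µg per donor, so pilot with your most sensitive TCR.
4. After four hours, add 100 ng/mL LPS and leave overnight. Pulse separate matured DCs with a peptide titration for two hours.
5. Wash, add 50,000 Jurkats and read GFP after 16 to 20 hours, gating on live, TCR-positive singlets.
6. Include reporters alone, unloaded DCs, a similarly produced irrelevant protein, an irrelevant TCR and anti-CD3. Both unloaded and at 10 µg/mL protein, test the mismatched donor and DR blockade with L243 against its isotype, each at 10 µg/mL.

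Set your criteria beforehand. I'd call a TCR positive if GFP is at least three times the irrelevant protein control and five percentage points above it, dose dependent, DR blocked and reproduced in two donors. Confirm that DCs lightly fixed before loading present peptide but not protein, which excludes free fragments in your prep.

DCs make their own Jo-1 and may present it, so a genuine TCR could fail that threefold test. If one gives a high, DR-blockable signal on unloaded DCs, keep it and retest protein on the spare monocytes, which may have a lower baseline. Alloreactivity can look the same, so check more DR3 donors and knock down Jo-1 before claiming endogenous presentation.

Call a TCR negative under these conditions only if its unloaded baseline is low and its peptide response is strong on the same DCs, ideally with another TCR responding to the protein. If it needs micromolar peptide, call it inconclusive, since processing may not supply enough.

Save the serum for negatives and monocyte retests. Preincubate 10 µg/mL protein for an hour with about 100 µg/mL IgG purified from anti-Jo-1-positive serum to boost Fc receptor uptake, using healthy IgG as the control. If all six still fail, express endosome-targeted Jo-1 in a DR3 B cell line to bypass uptake.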